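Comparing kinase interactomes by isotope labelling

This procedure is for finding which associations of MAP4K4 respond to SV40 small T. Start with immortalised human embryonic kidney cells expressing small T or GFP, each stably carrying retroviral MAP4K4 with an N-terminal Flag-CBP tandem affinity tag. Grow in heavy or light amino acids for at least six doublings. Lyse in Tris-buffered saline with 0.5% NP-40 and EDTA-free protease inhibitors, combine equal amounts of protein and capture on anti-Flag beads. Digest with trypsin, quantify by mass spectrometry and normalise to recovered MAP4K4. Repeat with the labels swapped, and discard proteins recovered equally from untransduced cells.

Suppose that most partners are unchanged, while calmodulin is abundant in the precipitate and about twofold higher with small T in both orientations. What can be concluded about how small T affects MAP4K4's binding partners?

CBP is a calmodulin-binding peptide, and without a chelator, trace calcium lets it bind cellular calmodulin tightly. The tag therefore readily explains calmodulin's abundance. Untransduced cells lack the tag and cannot control for this. The label swap makes the twofold difference credible, but it could reflect more calmodulin being available to the tag in small T cells. Test this with Flag-only or endogenous MAP4K4, and measure calmodulin in the inputs.

Most recovered partners show no detectable response, although mixing lysates before capture can erase differences in rapidly exchanging ones. Calmodulin is probably bound to the tag and should not be reported as a small T-regulated partner of MAP4K4.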